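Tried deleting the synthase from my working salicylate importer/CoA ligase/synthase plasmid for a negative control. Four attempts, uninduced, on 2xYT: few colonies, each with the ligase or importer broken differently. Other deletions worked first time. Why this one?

You have probably removed the only outlet for salicyl-CoA. With leaky expression, the importer and ligase may convert traces of salicylate or related acids in 2xYT into thioesters that accumulate and tie up CoA. Breaking either gene relieves that, which fits your varied survivors. Less likely, the deletion has raised their expression by moving them closer to the promoter or changing an RBS context.

1. For the quickest negative control, delete the ligase along with the synthase. This should clone readily and is enough to show that product formation needs the pathway.
2. To keep the importer and ligase active, try replacing the synthase with an enzyme that frees CoA without making your product, such as a thioesterase that accepts salicyl-CoA. Even a slow one may cope with trace substrate during cloning.
3. If you need only the synthase missing, split the transformation between 2xYT and M9 glucose with your strain's supplements, at 30 °C. Intact clones only on M9 would support the explanation above, though glucose may also reduce leak. Allow two to three days, pick small colonies, and stay in M9 afterwards.
4. If both media fail, check the new junction and move to a tighter promoter or lower copy number. You can also build it with the synthase supplied from a second, curable plasmid, though the toxicity will probably return on curing.

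A catalytically dead synthase will probably hit the same problem. Any control that keeps the ligase active may also sicken when you add salicylate, so track its growth and resequence it after the experiment.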